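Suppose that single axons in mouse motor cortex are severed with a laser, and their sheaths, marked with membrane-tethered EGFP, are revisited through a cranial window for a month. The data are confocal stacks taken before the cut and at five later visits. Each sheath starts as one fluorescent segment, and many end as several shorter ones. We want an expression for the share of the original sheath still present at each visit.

The usual calculation sums the visible segments, which wrongly assumes that all surviving membrane is detectable. A sheath without its axon can become bright pieces connected by faint, thin bridges.

Let the pieces total B, the bridges total D, and the baseline length be L₀. Then:

True percent remaining = 100 × (B + D) / L₀.

If a length M of bridge falls below detection, then:

Measured percent remaining = 100 × (B + D − M) / L₀.

Loss is overstated by 100 × M / L₀ percentage points. Because M is essentially zero at baseline and in healthy neighbors, neither reference cancels it.

The remedy is to shrink M. Acquire every visit with two-photon excitation at 920 nm, which can reveal bridges that confocal imaging misses, and tune detection on sheaths already lacking axons. Trace B and D together, excluding only lost ends and, conventionally, empty gaps above about 1.5 µm.

The size of M is unmeasured, and some may persist under two-photon excitation. Estimate your confocal shortfall by imaging affected and healthy sheaths in both modes during one session.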